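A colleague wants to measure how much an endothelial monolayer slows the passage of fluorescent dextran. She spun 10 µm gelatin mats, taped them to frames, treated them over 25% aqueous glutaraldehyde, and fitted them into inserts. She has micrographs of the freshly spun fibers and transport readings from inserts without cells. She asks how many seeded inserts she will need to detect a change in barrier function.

Before choosing a sample size, establish that the finished membranes are porous. Her images predate crosslinking, when humid vapor can fuse gelatin fibers, even on a frame. A fused membrane could dominate transport resistance and obscure the cells' contribution. She should image a treated mat and, if it has fused, rebuild it on a sacrificial backing.

She should spin about 175 µm of polyvinylpyrrolidone (PVP) fibers and deposit the gelatin directly onto them. The whole stack then spends 90 minutes over 25% glutaraldehyde in a closed chamber in a fume hood. The PVP becomes a film, apparently drawing off moisture while the gelatin fibers stay distinct. She should clamp it dry with gelatin facing the cells, soak away the PVP, quench for four hours in 2 M glycine, wash twice in buffered saline, and equilibrate in medium.

Support for this approach is thin, so she should measure about 100 fibers before and after treatment, with and without backing. Fresh blanks and a seeded pilot can then supply the variability for her sample size calculation.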